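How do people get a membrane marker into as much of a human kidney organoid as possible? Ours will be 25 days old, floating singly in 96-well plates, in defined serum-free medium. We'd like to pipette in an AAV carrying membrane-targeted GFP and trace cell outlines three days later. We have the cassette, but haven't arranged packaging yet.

Neutralising antibodies from serum are a common concern, but your medium contains no serum.

Pay attention to the undecided packaging, because it is tempting to settle that sort of question by popularity. A delivery vehicle's standing comes from wherever it was used before, and in new cells it may barely work, with the failure looking like a fault of the sample.

Take the popular AAV2 or AAV9 and you can expect faint or invisible outlines. You might then decide that organoids are too dense, although both capsids also do badly on flat renal epithelium.

Go with AAV6 first. It gives fluorescence across nearly all of a kidney organoid, though the evidence is limited to imaging and the proposed receptor explanation is unverified. Dissociate a sibling to count its cells, then add 100,000 vector genomes per cell to intact organoids. Run the same cassette in AAV2 beside it, plus an untreated control. At 72 hours, compare confocal stacks through the middle, and co-stain for the cell types that you intend to trace before scaling up.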